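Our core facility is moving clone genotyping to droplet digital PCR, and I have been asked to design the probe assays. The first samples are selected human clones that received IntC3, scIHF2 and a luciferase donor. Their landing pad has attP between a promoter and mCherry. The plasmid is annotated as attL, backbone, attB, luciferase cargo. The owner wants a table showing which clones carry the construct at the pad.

A droplet scores positive only if it contains the particular short stretch that my primers and probe recognize, so I must predict the joins correctly. This donor offers attP two partners. Phage biology would point me to attB, but IntC3 tends to choose attL and take in the unshortened plasmid. An assay spanning an attR junction could read zero in a targeted clone.

First I will draw the locus with the donor opened at attL. POP′ crossed with BOP′ returns POP′ and BOP′, so no attR forms:

flank – promoter – attP – backbone – unused attB – luciferase cargo – attL – mCherry – flank.

Next I will ask how the clones were selected. A promoterless marker behind attB would be a backbone's length from the pad promoter, and an independently driven marker would be safer next time. Neither survival nor a change in color can fill in my table.

Then I will draw the competing products and design four assays. A spans promoter to backbone, B spans cargo end to mCherry, C spans promoter to cargo start, and D spans backbone end to mCherry. A with B is my expected result. C with D indicates the whole donor entering through attB, and C with B indicates a backbone-free circle. B alone cannot settle the route. The att sites make some amplicons long for droplets, so I will validate each on a synthetic junction, with parental DNA and free donor as negatives.

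Positive clones will go on to subcloning, sequencing of both junctions and PCR across the internal attB. A Southern fragment extending into flanking DNA will check copy number.

Support for the attL preference is narrow and its cause is unknown, so every sample gets all four assays. I will also warn the owner that the backbone is probably present, and that removing it would take a separate, verified step.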